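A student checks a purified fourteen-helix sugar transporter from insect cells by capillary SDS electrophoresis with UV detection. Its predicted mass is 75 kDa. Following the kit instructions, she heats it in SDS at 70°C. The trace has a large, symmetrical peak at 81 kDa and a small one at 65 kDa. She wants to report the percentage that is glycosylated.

**Does the large peak establish glycosylation?**

It does not. Heating in SDS can convert most of a multipass protein into a discrete aggregate migrating only about a quarter above the monomer.

**What could the small peak be?**

It could be intact, glycosylated monomer, because atypical SDS binding can make such proteins appear undersized.

**What should she do before integrating?**

She should take protein kept cold in dodecyl maltoside, denature it overnight at room temperature, and compare traces. A peak that heating enlarges at the smaller species' expense is probably aggregate. An unchanged peak may be a real modified form.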